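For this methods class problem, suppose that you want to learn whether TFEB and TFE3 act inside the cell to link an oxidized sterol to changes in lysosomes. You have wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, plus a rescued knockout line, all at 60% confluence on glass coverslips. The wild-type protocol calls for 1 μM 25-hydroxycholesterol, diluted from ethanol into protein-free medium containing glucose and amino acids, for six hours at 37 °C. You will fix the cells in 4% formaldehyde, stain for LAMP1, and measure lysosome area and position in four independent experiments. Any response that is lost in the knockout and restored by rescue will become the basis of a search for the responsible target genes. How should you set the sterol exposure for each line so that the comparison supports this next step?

Would the same concentration in the medium give each line a comparable stimulus? That matters because, if the knockout simply took up less sterol, rescue could restore both uptake and response, and I would end up searching for delivery genes.

Is there a likely route to that mistake here? TFEB and TFE3 regulate endolysosomal function, so I would worry if the sterol arrived on lipoproteins or another carrier requiring endocytosis and processing. But it is diluted from ethanol into protein-free medium, and 25-hydroxycholesterol enters and moves between membranes rapidly without that machinery. Six hours is ample for entry.

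Could one line deplete the dose more than another? Matched confluence makes a large difference in sterol per unit of cell material unlikely at equal volumes. Esterification or lipid storage might differ, but the medium provides a continuing supply, and such differences would themselves be intracellular consequences of losing these factors. They give me no basis for changing the dose in advance.

Might the medium produce the response by itself? Glucose and amino acids remove the strongest starvation triggers for TFEB and TFE3. Serum withdrawal could still move lysosomes, and the knockout may start with a different LAMP1 area, so the response has to mean the change from each line's own vehicle baseline.

Should I instead adjust doses until the lines respond equally? No, because that could erase the very difference I want to explain.

What will I do, then? I will give all three lines the same 1 μM for six hours at 37 °C, in equal volumes of one preparation, each alongside its matched ethanol control in the same medium. I am fairly confident that delivery will be comparable, so I expect any response lost in the knockout and restored by rescue to reflect a role for these factors inside the cell and to justify the target-gene search.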